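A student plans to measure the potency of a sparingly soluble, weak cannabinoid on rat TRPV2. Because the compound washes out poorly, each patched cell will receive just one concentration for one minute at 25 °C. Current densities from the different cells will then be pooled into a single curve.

**Why might the pooled curve mislead?**

The currents will probably be tiny and still rising, so they will underestimate steady state.

**Would sensitizing the channels beforehand be enough?**

Probably not. It increases amplitude, yet responses at 25 °C can remain unfinished after minutes.

**What should happen to each cell instead?**

Using a fresh coverslip, heat it once to about 60 °C without agonist. Then hold it at 42 °C, below the heat threshold, measure baseline, and apply its assigned concentration until the current stops growing. Pool and fit the baseline-subtracted plateau densities.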